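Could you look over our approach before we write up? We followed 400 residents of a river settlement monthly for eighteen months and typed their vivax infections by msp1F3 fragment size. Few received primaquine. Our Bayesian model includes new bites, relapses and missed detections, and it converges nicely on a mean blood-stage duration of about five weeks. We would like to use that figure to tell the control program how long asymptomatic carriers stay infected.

Treat five weeks as a probable minimum. With one marker, a long infection resembles several brief ones linked by same-allele relapses, and such models tend to choose the brief ones even when they converge well. Here is my plan.

1. Start with the decisive check. Simulate monthly sampling with true means from three to twenty-five weeks, varying duration shape, detectability and relapse rate. Refit with your existing priors and plot fitted against true means. Any value that comes back near five weeks remains a candidate.

2. Tally consecutive positives and fit a version without relapses. Mostly single positives and another short estimate would favor brief carriage, though missed detections also produce singles.

3. Remove every second visit to assess sensitivity to spacing.

4. Unless long durations are recovered, tell the program that mean detectable carriage may be much longer than your upper credible limit, and that the fitted relapses probably come too soon and too often.

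The evidence for this bias comes from one model family, so there is no standard correction factor.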